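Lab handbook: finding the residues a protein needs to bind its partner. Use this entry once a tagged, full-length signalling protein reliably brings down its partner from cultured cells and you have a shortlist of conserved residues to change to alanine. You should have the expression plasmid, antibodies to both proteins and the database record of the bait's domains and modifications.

1. Look up inhibitory phosphorylation sites in your isoform. A substitution can raise phosphorylation far away and abolish binding indirectly.
2. If one exists, make wild type and every candidate mutant with that site both intact and unphosphorylatable, since expression controls can miss this effect.
3. Measure partner and site phosphorylation per precipitated bait. Compare each mutant with its own background, because removing inhibition can itself increase binding.
4. Interpret the pairs together. Raised phosphorylation with rescue in the double suggests regulation. Loss on both backgrounds suggests a contact, once misfolding is excluded.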